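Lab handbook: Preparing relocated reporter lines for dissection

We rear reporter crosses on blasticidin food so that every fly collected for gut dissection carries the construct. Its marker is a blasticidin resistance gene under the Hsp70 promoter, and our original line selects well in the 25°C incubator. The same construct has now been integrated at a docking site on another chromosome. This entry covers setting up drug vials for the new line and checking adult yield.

The docking site has changed, so basal Hsp70 expression may no longer protect carriers. It can suffice for blasticidin, G418 or puromycin while failing for hygromycin, but blasticidin can also need induction at some sites.

1. Test carriers and non-carriers across doses, including vehicle, because lowering the dose blindly risks escapers.
2. To induce resistance, give a duplicate set 30 minutes at 37°C on days 1, 3, 5 and 7 after setup.
3. Divide drug yields by matching vehicle yields, because heat itself can affect survival.
4. Adopt the lowest dose, with heat if needed, that kills all non-carriers while sparing carriers.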